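On warm agar, a drug-tolerant fungus can keep growing despite either of two inhibitors of the enzyme calcineurin. The enzyme looks dispensable, yet deleting its gene does considerably more harm. Possibly neither drug accumulates well enough inside the cell. Two tests with a common requirement can fail together.

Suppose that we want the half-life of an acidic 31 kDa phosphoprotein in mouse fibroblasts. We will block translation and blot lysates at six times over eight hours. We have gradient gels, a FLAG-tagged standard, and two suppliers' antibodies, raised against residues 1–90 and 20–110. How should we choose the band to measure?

Here too, the available checks have much in common. When one fault can pass through every check, agreement raises confidence without adding much evidence. The antibodies correspond to the two drugs, and their shared residues to the shared need for entry. A bound bystander would look confirmed, and we would report its half-life. The standard adds a hazard that the fungal case lacks, because a tag can slow migration more than its mass predicts and draw our choice upward.

Overlapping antibodies can probably share a strong off-target band, so even one that matches the standard may be wrong, while the target lies faintly below. Before the time course, run untagged, tagged and empty-vector transfections together, and take the position from the untagged product. Add an antibody against the C-terminus. Then probe equal loads of parental and verified knockout lysate with all three antibodies, judging each candidate separately. Measure the band that disappears in the knockout, is recognised through both ends, and migrates with the untagged protein.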